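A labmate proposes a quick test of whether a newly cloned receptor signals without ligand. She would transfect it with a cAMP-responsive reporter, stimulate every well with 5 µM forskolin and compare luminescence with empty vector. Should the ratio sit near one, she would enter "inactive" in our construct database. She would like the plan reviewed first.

A cAMP reporter combines Gs stimulation and Gi/o inhibition into one number. For the ADGRA3 C-terminal fragment in HEK293T cells at 5 µM forskolin, they nearly cancel. Her receptor might or might not share that balance, so her entry could be wrong.

She should titrate its DNA at 0, 5 and 50 µM forskolin, with and without the Gi/o-uncoupling pertussis toxin S1 subunit, dividing by matched vector wells. If the direction switches or S1 uncovers an increase, she should record masking and confirm it in Gs knockout versus parental cells at 5 µM.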